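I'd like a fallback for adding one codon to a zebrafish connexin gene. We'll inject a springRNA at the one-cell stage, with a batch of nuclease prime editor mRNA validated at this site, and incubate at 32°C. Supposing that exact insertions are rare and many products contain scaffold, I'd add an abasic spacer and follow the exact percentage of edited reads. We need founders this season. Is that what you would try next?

Many people would first suspect inactive editor, but your batch is validated at this very site.

I'd look instead at how you will recognise progress, because your fix acts directly on the total in your percentage. Make a total smaller and everything left in it looks more abundant. In urine testing, a compound whose concentration never changes can seem to surge after someone drinks water, purely because it is reported relative to the other solutes, which have been diluted.

Your exact insertions are that unchanged compound, and the edited reads are the solutes. The spacer should reduce scaffold-containing products, and your percentage may rise handsomely. You could then spend the season raising fish that are no likelier to be founders.

Don't count the scaffold reads as exact insertions waiting to be recovered. Although the spacer helps in human cells, it brings no detectable increase in embryos, on admittedly limited evidence. Make your fallback a pegRNA with a homology arm, which typically yields several times more. After the scaffold, put about 13 nt complementary to the PAM-containing strand just downstream of the cut, then the codon's reverse complement, then a 10–13 nt primer-binding site. Protect the ends, sequence about ten embryos one by one, and judge progress by exact reads over every read.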